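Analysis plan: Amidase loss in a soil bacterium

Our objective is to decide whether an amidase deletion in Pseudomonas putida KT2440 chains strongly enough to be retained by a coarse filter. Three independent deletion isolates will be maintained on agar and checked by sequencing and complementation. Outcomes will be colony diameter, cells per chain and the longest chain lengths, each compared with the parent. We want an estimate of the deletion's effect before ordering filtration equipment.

Every measurement will carry a passage number, and the primary estimate will come from the least-passaged material of each isolate.

Measuring only the verified working cultures could confuse the deletion's effect with changes acquired during upkeep. Plate-grown Campylobacter jejuni lacking AmiA gains growth speed with passage and loses its longest chains by five transfers, although sequencing finds no suppressor. This rests on visual assessment of plates and micrographs in a single strain. For P. putida we will presume neither that the phenotype holds nor that it fades.

We will image each isolate at the first opportunity, keeping clumps in the sampled fields, and record colony size and texture. After five passages we will repeat the measurements with the same medium and plate age. Parent and complemented strains will serve as controls.

Early and late values will be reported side by side for each trait, without pooling. We will quote the early values as the deletion's effect and order a filter only if chains at both stages are large enough for it to retain.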